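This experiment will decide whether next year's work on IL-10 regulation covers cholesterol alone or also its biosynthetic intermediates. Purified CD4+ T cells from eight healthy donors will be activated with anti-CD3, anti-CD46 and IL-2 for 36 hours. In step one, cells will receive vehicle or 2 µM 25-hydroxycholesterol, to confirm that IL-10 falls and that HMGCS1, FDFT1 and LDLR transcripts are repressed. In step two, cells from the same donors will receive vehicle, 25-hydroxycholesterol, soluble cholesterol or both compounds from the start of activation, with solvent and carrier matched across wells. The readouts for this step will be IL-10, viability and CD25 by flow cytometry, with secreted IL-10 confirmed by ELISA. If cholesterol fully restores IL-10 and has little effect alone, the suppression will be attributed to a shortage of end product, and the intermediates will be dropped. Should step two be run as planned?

The logic of the rescue is reasonable. By blocking SREBP processing and promoting degradation of HMG-CoA reductase, 25-hydroxycholesterol reduces the supply of both cholesterol and its intermediates. Added cholesterol should replace only the end product, and its own feedback should keep synthesis low. Eight donors, each compared across all treatments, should reveal a full rescue, while viability, CD25 and the ELISA cover cell death, failed activation and staining artifacts.

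The inference does require that the oxysterol remain active when cholesterol is present. Soluble cholesterol is usually supplied at tens of micromolar or more, complexed with several times as much cyclodextrin. Against 2 µM oxysterol, that could mean ten or more cholesterol molecules and a hundred or more carrier molecules for each molecule of inhibitor. Cyclodextrin binds oxysterols too, and sterols exchange within minutes, long before IL-10 is induced. The supplement could therefore hold the inhibitor in the medium, in complexes or sterol aggregates, from the start of activation.

Matching the carrier helps, since suppression in the oxysterol wells would show that carrier alone does not abolish activity. However, empty and cholesterol-loaded cyclodextrin are not equivalent, either in the medium or in their effects on membranes. Step one cannot settle the matter, because it measures repression only without the supplement.

If the mixture reduced the cells' exposure to oxysterol, the whole pathway would resume, intermediates included. IL-10 would recover fully, cholesterol alone would do little, and viability and CD25 would look normal. This is exactly the pattern chosen to justify dropping the intermediates for a year. Such interference is far from certain, but it can be distinguished from true replacement, which should restore IL-10 while the sterol-responsive genes stay repressed.

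Step two should therefore be run with one addition, measuring HMGCS1, FDFT1 and LDLR transcripts in all four arms with the assays from step one. Rescue with continued repression would reasonably support a shortage of end product. If the transcripts rebound along with IL-10, the block has been lifted and the intermediates should stay in the program.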